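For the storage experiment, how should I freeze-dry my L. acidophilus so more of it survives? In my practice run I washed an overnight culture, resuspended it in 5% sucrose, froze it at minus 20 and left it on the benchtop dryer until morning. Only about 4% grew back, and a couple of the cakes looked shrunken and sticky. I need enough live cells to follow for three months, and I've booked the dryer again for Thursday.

Freeze colder and dry longer, because shrunken, sticky cakes suggest collapse. Sucrose needs to stay below about minus 32 °C until the ice is gone.

1. Harvest at early stationary phase and concentrate tenfold in 10% skim milk plus 5 to 10% trehalose (or sucrose).
2. Fill vials about 5 mm deep and freeze at minus 80 overnight, or on dry ice.
3. Precool the condenser, load quickly and dry at 0.1 mbar or below for 24 to 48 hours, so extend your booking. If cakes still collapse, check for leaks and reduce the fill.
4. Seal immediately in foil with desiccant and refrigerate unless testing other temperatures. Allow separate vials for each time point.

Count before and after, rehydrating for 15 minutes and plating anaerobically on MRS. Even 4% of ten billion cells is plenty to follow.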